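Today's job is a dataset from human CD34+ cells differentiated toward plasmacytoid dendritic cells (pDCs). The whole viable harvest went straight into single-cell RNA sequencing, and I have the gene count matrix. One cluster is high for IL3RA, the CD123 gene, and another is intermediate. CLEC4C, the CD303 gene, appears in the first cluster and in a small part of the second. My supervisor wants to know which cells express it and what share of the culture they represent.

CD303 on CD123-intermediate cells would make me pause over a flow plot. In these cultures, such cells can bind the staining antibody nonspecifically, probably via CD64, even after ordinary Fc blocking. But my values are transcript counts, and no antibody was used to detect or select these cells. An Fc receptor cannot generate CLEC4C reads, so I have nothing to block and can do the normal analysis.

I'll remove empty droplets, poor-quality cells and doublets, correct for ambient RNA as always, and normalize. For each cluster, I'll tabulate average CLEC4C expression and the fraction of cells with detectable counts. The overall share is the number of expressing cells divided by all cells passing quality control, and expressing cells in the intermediate cluster belong in that numerator.

For cluster names, I'll look at the wider pDC program, including TCF4, IRF7 and LILRA4. My summary will carry the standard reminder that sequencing misses some transcripts, so the detected fraction may understate expression. Then I can send the table.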